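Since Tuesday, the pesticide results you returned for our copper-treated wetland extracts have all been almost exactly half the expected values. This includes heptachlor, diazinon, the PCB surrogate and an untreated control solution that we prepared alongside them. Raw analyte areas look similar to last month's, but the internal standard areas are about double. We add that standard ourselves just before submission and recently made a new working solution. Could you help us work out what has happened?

Your new internal standard working solution is most likely twice as concentrated as intended. Results are calculated from the ratio of analyte area to internal standard area, so doubling the standard halves everything. Copper loss doesn't fit, because the analyte areas are unchanged and the untreated control is equally affected.

Check the preparation record and the stock label first. Look for a stock of twice the usual strength, a doubled aliquot or a flask of half the volume, such as 5 mL instead of 10 mL. If the solution was made correctly, the next possibility is that twice the volume is going in, through a changed pipette setting or syringe. Less likely is a second addition at our end, which we should rule out from the preparation records if your checks find nothing.

The quickest test is to add equal volumes of the old and new solutions to separate vials of the same solvent volume, using one syringe, and submit them marked as needing no further additions. If the old solution is gone, use a fresh, independently checked dilution of the stock. An area ratio near two confirms the solution is at fault. If they match, weigh what your usual pipette delivers, and include a vial spiked in your routine way to compare with our calibration standards.

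Your results should be recoverable without re-extraction. Once the actual amount added is established, the data can be reprocessed with that value, which will double the results if the error is exactly twofold. Use the documented or measured factor, and check that the control and surrogate return to range and that the internal standard response is still linear. If the factor remains uncertain, spike retained extract with a verified solution and resubmit it.

Meanwhile, set the new solution aside, hold any results that used it, and send us the affected sample IDs. Comparing each new batch with the old one before use will catch this next time.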